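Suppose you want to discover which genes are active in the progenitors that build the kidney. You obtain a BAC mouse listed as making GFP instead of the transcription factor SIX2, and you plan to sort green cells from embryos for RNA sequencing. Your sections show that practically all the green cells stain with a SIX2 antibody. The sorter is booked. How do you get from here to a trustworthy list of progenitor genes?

Your list depends on which cells enter the tube, and your only evidence about them is that stain. Imagine that a little SIX2 coding sequence survived in frame with GFP. The antibody might now light up every green cell, progenitor or otherwise, and you would credit progenitors with other cells' transcripts.

So look at one confocal plane. SIX2 belongs in nuclei. Does the stain spread wherever GFP goes, unlike in a nontransgenic kidney? Then amplify and sequence the transgene junction. Does it encode part of the immunogen? If you find a fusion, put it into other cells and see whether the antibody follows.

If it does, you need another witness, such as the progenitor marker CITED1. Ask what fraction of green cells have CITED1, and what fraction of CITED1 cells are green. Ask the same about SIX2 in nontransgenic littermates. Repeat shortly after birth, as the progenitors run out and GFP should fade too. Agreement won't certify each cell, but it gives you grounds to sort that population.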